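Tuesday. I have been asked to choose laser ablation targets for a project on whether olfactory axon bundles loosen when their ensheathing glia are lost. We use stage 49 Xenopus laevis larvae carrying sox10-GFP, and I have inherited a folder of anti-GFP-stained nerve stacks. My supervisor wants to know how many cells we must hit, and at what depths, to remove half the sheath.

I should map the sheath with vimentin staining in siblings before choosing any targets. Even enhanced, this reporter picks out just a few round, unidentified cells, mainly at the surface. Killing half of those could leave the wrapping intact and wrongly suggest that glia are dispensable. Vimentin reveals the fusiform cells around the bundles, roughly 300 throughout a nerve, so I am probably facing around 150 targets, including deep ones. Since findings differ between labs, I'll check our line by counting both labels against a nuclear stain in full-thickness stacks.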